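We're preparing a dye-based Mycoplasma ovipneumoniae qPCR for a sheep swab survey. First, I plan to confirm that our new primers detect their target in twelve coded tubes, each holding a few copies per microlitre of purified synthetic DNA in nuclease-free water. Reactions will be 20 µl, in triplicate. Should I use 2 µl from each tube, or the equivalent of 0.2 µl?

Your choice resembles ones where sample impurities spoil detection, as when blood culture extracts disable sequencing pores, probably through carryover. That requires some interfering substance to arrive with the target. Sheep nasal swabs supply it even after column extraction, so a 1:10 dilution can find several times more positives, and cleaner nasopharyngeal swabs do better still.

Your tubes, however, contain only synthetic DNA and water. Nothing from a sheep is present, so a smaller input has no inhibition to relieve. It would just leave around one copy or fewer per well, and some wells would fail by chance, making good primers look unreliable. Use 2 µl straight from each tube, run your triplicates with the usual water blanks, and confirm the melt peak.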